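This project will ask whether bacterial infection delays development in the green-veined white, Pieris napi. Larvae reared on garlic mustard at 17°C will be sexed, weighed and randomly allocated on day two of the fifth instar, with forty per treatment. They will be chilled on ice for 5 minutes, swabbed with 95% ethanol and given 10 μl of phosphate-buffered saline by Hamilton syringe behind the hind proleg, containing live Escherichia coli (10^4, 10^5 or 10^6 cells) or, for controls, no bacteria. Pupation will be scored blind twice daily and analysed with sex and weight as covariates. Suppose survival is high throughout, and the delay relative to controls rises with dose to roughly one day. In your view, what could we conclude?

My first thought is whether the procedure itself could cause the delay. Chilling, ethanol and a puncture could all slow a larva, and 10 μl is a sizeable volume for an animal weighing roughly 100 to 200 mg. But the controls receive the same handling and volume, and allocation is random. To explain the result, the injury would have to grow with bacterial dose, and I see no reason why it would. High survival also leaves little room for selective deaths to create the trend.

Next I consider whether twice-daily scoring can resolve a one-day shift. Each pupation is placed within a window of about twelve hours, but that rounding applies to every group. With forty larvae per treatment, it adds roughly an hour of uncertainty to a difference between means, which is small beside a day.

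Finally, E. coli is not a specialised caterpillar pathogen and may multiply little at 17°C. The delay could come from the immune response, reduced feeding or direct bacterial harm. Those are all routes by which the inoculation could slow development, so they limit what I can say about mechanism without undermining the effect. A heat-killed treatment would show whether the bacteria need to be alive.

I would conclude that injecting live E. coli early in the fifth instar causes a dose-dependent delay in pupation in Pieris napi, reaching about one day at 10^6 cells under these rearing conditions. This supports the hypothesis that a largely sublethal bacterial infection carries a cost in development time.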